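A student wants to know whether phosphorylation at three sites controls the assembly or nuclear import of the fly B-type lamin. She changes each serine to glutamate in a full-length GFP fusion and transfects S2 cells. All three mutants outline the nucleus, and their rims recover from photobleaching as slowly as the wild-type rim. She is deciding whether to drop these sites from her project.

First remake the wild type and all three mutants with the cysteine of the C-terminal CaaX motif changed to serine, which blocks farnesylation. Then test all eight constructs.

**1. Why are her two agreeing measurements insufficient?**

The farnesyl group attaches lamin to membranes. It can keep a poorly polymerizing protein at the rim and also slow its recovery, so both measurements can miss a defect for the same reason.

**2. Which comparisons should she make?**

She should compare each mutant with the wild type carrying the same CaaX motif, in S2 cells at similar expression, because anchor loss itself weakens rim targeting. She should score localization at 24 and 48 hours and compare recovery within matching compartments.

**3. What can she conclude?**

Extra mobility or cytoplasmic signal that appears only without farnesylation suggests that the anchor was compensating for a defect. If neither background shows a difference, she has detected none, although endogenous lamin could still conceal one. Evidence for anchor masking is narrow, so she should also check assembly with purified protein.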